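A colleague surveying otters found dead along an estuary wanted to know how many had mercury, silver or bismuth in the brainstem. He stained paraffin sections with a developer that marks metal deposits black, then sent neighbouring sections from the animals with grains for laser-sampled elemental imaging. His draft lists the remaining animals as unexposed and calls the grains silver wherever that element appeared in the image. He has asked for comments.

Staining first and imaging only the positives is the customary economy, but it discards animals whose metal cannot be developed. Autometallography owes its sensitivity to reactive inorganic deposits. Laser ablation ICP-MS needs higher concentrations, yet also measures other forms, including the organic mercury that fish eaters take in. The "unexposed" label is therefore unsupported.

He should image the omitted otters, read those maps without seeing the stains, and tabulate animals as positive by both, by either one alone, or by neither. He should keep the stain, since it catches deposits too slight to map. In human locus ceruleus, something like half or more of unstained cases may hold metal, mostly silver. That figure is weakly established and cannot be carried over to otters, so he needs his own proportion, with a binomial interval.

Calling the grains silver is also premature, because an image only nominates candidates. He should treat an adjacent section with potassium cyanide, taking the required precautions, and develop it. Silver-seeded grains should vanish, while survivors would implicate mercury or bismuth.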